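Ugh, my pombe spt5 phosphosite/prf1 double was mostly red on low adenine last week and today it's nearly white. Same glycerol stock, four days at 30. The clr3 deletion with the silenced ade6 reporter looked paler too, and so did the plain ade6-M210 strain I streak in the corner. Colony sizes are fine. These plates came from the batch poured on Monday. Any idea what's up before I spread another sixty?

Monday's plates almost certainly have too much adenine. Your plain ade6-M210 strain should be red regardless of silencing, so its fading points to the medium. Hold off on the sixty.

These are the likely causes, in order:

1. The batch got the normal adenine supplement, or was made from YES or a complete supplement mix. Check the bottles and prep notes, then repour using YE with the other supplements but no added adenine, or EMM or PMG with about 7.5 to 10 mg/l rather than the usual 225 mg/l.
2. The yeast extract changed. Its adenine content varies between lots and brands, so go back to the old lot or use defined medium.
3. The adenine stock was too concentrated or mismeasured. If you added any, make it fresh.

The quickest check is to streak all three strains on a Monday plate and on an older or freshly made one, then incubate them together at 30 °C for three to four days. Red on the comparison plate alone confirms it. If both stay pale, try defined medium with 5, 7.5 and 10 mg/l adenine.

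A night or two at 4 °C deepens the colour, and well-separated colonies are easiest to score, but I wouldn't use this batch to judge silencing. Pour the replacements as one batch and keep that M210 streak on them.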